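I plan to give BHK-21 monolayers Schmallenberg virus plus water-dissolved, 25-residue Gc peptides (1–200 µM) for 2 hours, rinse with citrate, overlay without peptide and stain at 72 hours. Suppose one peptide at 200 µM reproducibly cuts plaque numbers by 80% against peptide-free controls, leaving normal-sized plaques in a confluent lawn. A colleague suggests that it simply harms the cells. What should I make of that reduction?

Consider what a cell goes through here. It spends two hours with peptide and virus, gets a brief acid rinse that inactivates virus still outside, and then has three days without peptide. Plaque number is largely settled in those first hours, while plaque size reflects how well the cells support spread afterwards.

To remove 80% of plaques by damage, the peptide would have to kill or disable roughly that share of the cells. BHK-21 cells can refill modest gaps, but such extensive injury would probably leave a thin or patchy lawn under overlay, with altered plaques. Your cells are confluent and support normal spread, which argues against it.

A cell could instead pause endocytosis during exposure and recover after the rinse, unseen at 72 hours. That would require a large yet fully reversible disturbance, however, and nothing here points to one.

I would read the reduction as real inhibition of an early step in infection, at a high peptide concentration, with simple toxicity unlikely. It does not yet tell you whether the peptide acts on the virion, attachment or entry. To answer your colleague directly, measure viability in uninfected wells just after the same 200 µM exposure and citrate rinse.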